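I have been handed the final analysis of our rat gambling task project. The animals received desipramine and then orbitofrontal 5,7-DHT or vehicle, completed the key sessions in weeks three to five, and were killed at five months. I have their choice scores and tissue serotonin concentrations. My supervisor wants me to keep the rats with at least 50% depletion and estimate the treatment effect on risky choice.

That cutoff could discard nearly every properly lesioned rat. Local infusions largely spare raphe neurons, so orbitofrontal serotonin can be down roughly 80% at three weeks yet normal after three months. Medial prefrontal recovery is only partial. I should expect sham-like values and analyze by assigned treatment.

To validate the procedure, I will request identically infused rats and shams, collected at week three. For 80% power at two-sided 0.05, I need about 16 × (SD/difference)² + 1 per group. Evidence on timing is thin, so I will also request a week-five collection.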